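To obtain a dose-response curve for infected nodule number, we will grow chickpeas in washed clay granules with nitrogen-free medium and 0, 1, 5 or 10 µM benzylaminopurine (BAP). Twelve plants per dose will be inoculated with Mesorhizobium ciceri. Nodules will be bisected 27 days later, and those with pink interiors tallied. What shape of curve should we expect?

Reviewer's comments: Suppression by nitrate is the customary concern, but this medium contains none. The weaker point is that one rule of recognition is assumed to hold while the treatment changes the tissue. A new developmental state can display a trait previously seen in only one place. For example, some worm promoters regarded as exclusive to the excretory cell are active in other tissues in embryos, whose contribution can then be attributed to that cell.

Here the trait is pinkness, and the new state is the cytokinin-induced pseudonodule. Expect the tally to run too high at 5 and 10 µM, so that a real decline could look flat or even rise. The size of the excess in inoculated plants is unknown, so the curve's shape can't be predicted.

Mature chickpea pseudonodules can be pink and have peripheral vasculature despite lacking rhizobia. Since bisection cannot establish infection, amend the scoring as follows.

1. Add uninoculated BAP-treated references, and uninoculated solvent controls to detect contamination.
2. Count all structures, and section a random sample from each plant, whatever their colour.
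3. Stain with 0.05% toluidine blue, pH 4.4, and score large central cells with dark purple contents as infected.
4. Multiply each plant's total by its own infected fraction, never borrowing a fraction from another dose.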